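Old cloning vector DNA sits in the chromosome of the bacterium Bacillus subtilis WB800. A PCR test for a newly introduced plasmid can therefore be positive in untouched cells, making the transformation look more successful than it was.

Certain fly cell sublines move clock proteins into the nucleus slowly, probably for lack of a transport factor, and the delay can be credited to the clock. Each stock contributes something that its user attributes to the experiment.

**Exercise**

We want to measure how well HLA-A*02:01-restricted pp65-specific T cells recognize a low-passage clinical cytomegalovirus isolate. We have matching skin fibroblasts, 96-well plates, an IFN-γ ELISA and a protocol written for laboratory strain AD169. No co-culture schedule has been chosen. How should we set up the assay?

**Solution**

The protocol rests on one domesticated stock, whose own properties may be what makes it work. Like the resident vector DNA, AD169's abundant pp65 probably flatters the readout, though here the recognition is real. Like the fly subline, it may also mislead about timing. Copying its schedule could make competent T cells look unresponsive.

Clinical-like TB40-BAC4 can go unrecognized by such cells added at 48 hours, even with IFN-γ pretreatment and without the immunoevasins US2, US3 and US6. Other laboratories get responses in other designs, so treat this as a possibility to test in your isolate.

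Pilot addition at 0, 24 and 48 hours, then vary dose and effectors separately. Include uninfected, peptide-loaded and AD169-infected targets, read the isolate's supernatants undiluted, and choose the schedule from those results.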